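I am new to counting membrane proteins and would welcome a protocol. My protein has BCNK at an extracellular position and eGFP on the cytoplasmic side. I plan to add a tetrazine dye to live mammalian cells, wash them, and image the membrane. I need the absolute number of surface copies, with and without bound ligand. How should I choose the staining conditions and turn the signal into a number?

Choose gentle conditions and measure how much of the protein they label. Do not simply stain until the signal levels off. With tetrazine-Alexa568 at one IL-4 receptor site on HEK293T cells, a 1-2 minute burst gives way to a rise over ten times slower, and five minutes labels only about one copy in five. Treating that as complete, or calculating yield from solution rates, undercounts the protein. Longer, warmer or stronger staining pays progressively less, and cells start to look abnormal at higher doses. Slow passage of dye through the cell's sugar coat is one untested explanation.

The pattern is established for that system, and labs have had mixed results, so find out what your protein does.

1. Pre-chill the cells and apply 1.6 µM dye on ice for 5 minutes. Run 2-minute and 30-minute samples too, with cells lacking BCNK as blanks.
2. Prepare an unquenched dye standard by leaving 100 nM dye with a 500-fold excess of BCNK for 30 minutes.
3. At your imaging settings, use fluorescence correlation spectroscopy to get the brightness per molecule of that standard and of soluble eGFP.
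4. Image 15-40 cells per condition. Subtract background and divide each membrane photon count rate by the matching brightness.
5. Divide the eGFP number by 0.8 to include dark copies. Divide the dye number by this total to get the labeled fraction.
6. Test the reference on your protein without BCNK. A saturating, fully labeled 1:1 ligand must read 100%, or a miscount of eGFP could pass for weak labeling.
7. Calibrate the free and ligand-bound states separately, because binding can change the yield.

Expect reproducible fractions, although a direct comparison with calculated yields is still lacking. The time series will show whether labeling falls short, without telling you why.

If healthy cells approach full labeling, use the briefest stain that gets there. If they stall well below it, hold dose, timing, cell density and washes constant and divide each dye count by its own state's fraction.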